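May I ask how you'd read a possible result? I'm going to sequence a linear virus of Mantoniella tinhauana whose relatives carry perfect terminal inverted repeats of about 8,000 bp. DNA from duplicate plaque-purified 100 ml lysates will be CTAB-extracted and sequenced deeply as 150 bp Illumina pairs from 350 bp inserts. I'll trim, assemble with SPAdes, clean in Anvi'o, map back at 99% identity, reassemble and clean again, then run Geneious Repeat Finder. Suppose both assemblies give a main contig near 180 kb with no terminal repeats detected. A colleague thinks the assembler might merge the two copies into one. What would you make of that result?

SPAdes builds a graph from overlapping short sequences, and it can separate two identical copies only when reads or pairs connect each copy to its own unique surroundings. Your pairs span about 350 bp, and the expected repeat is more than twenty times that. A perfect inverted copy is simply the same sequence on the opposite strand, so reads from both ends fall onto one stretch of the graph. That stretch will usually emerge once, either attached to one end of the main contig or as a separate contig of about 8 kb. Repeat Finder needs two copies in the sequence you give it, so it would report nothing.

Would the rest of the workflow rescue this? Greater depth adds no longer connections, and mapping at 99% identity cannot distinguish identical copies. The second lysate would collapse in the same way, so agreement is no reassurance. Cleaning in Anvi'o could even discard a separate repeat contig because its coverage looks anomalous.

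Your colleague is right, then. This is the result I would expect even if the virus has repeats just like its relatives, and it gives you no grounds for saying they are absent.

Your existing reads should be informative, though. Map them all to the assembly from before cleaning and look for roughly 8 kb at about twice the genome's median depth, either at a contig end or on its own. Then check in the assembly graph and read pairs whether the same end of that segment joins both ends of the unique region. If so, the genome is roughly 188 kb if the main contig already includes one copy, or 196 kb if it includes neither. Confirm with PCR and Sanger sequencing across both junctions, or with long reads spanning each repeat into unique sequence. Until then, describe the termini as unresolved.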